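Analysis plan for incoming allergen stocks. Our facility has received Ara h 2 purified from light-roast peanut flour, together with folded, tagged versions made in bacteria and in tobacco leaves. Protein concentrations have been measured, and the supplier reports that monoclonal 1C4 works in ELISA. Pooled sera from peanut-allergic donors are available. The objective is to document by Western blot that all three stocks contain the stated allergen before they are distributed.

Primary condition. Identity will be assessed after reduction with DTT. Leaving the disulfides intact might seem safer given the ELISA report, but 1C4 can then fail completely on natural protein from roasted peanuts. Both recombinants are expected to react in either state, so neither can certify the conditions for the flour-derived stock.

Sample preparation. The 4× buffer will consist of 300 mM DTT, 200 mM Tris (pH 6.8), 4% SDS, 40% glycerol and a trace of bromophenol blue. A comparison buffer will omit DTT. Every stock will be mixed 3:1 with each buffer, giving 75 mM DTT in the reduced samples, and held at 95 °C for 10 minutes.

Electrophoresis. Three identical gels will carry 2 µg per lane, with empty wells separating the two treatments.

Detection. The first gel will be stained with Coomassie, and the others transferred to nitrocellulose. One membrane will receive 1C4 (1:1,000), alkaline phosphatase anti-mouse antibody (1:5,000) and BCIP/NBT. The other will receive the serum pool (1:10) and anti-IgE, providing a readout based on multiple epitopes.

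Interpretation. The following rules are fixed in advance.

1. Two 1C4 bands near 16–18 kDa in the reduced natural sample will support its identity. The tagged stocks should migrate slightly higher.
2. That conclusion will stand even if the unreduced natural sample gives nothing.
3. A lane positive by stain and IgE but negative by 1C4 will be treated first as an epitope recognition problem. It will not be reported as missing or misfolded protein.
4. A lane negative by all three readouts will prompt a check of concentration and loading.
5. Monoclonal signal will not be used to compare quantities between stocks.

Limits. The basis for this choice is qualitative, and the mechanism is unknown. Our paired lanes will determine the condition adopted for later deliveries. We will draw no conclusion about ELISA performance or about roasting as a cause.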